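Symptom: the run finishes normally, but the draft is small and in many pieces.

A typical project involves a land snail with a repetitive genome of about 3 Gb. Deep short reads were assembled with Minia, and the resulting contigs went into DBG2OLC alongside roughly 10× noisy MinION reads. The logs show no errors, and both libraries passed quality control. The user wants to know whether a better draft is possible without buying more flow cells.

Likely cause: the complete contig set contains misleading anchors. DBG2OLC infers that long reads overlap when they match the same contigs. A collapsed repeat matches reads from many places, while low-depth contigs are often erroneous and very short ones say little. Removing these can make the draft both longer and more continuous.

Remedy:

1. Tabulate length and depth for every unscaffolded contig.
2. Draw a scatter plot of depth against length and find the band occupied by long contigs. This marks single-copy sequence. Do not substitute nominal coverage. Assemblers often report k-mer depth, approximately C × (L − k + 1)/L, where C is trimmed coverage, L is read length and k is the short-read assembly's k-mer size.
3. Retain only contigs in that band and above about 300 bp. Begin at half to 1.5 times the central depth and refine from the plot. For a heterozygous snail, test a lower minimum depth too.
4. Proceed even if this deletes the great majority of contigs and around 40% of their bases. That sequence can return through the MinION reads.
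5. Rerun with reads of at least 1 kb and `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Leave chimera removal on despite the low coverage. Set `LD 0` whenever the contigs change so that compressed reads are recomputed.
6. Compare against an unfiltered run with identical settings. Then vary cutoffs and parameters, watching N50 and total length together.
7. Build the consensus with the same contigs used for assembly, and polish with short reads.
8. Check BUSCO recovery and map the short reads back. Look for high proper pairing and single peaks in depth and insert size, because misjoins and duplication can inflate assembly statistics.

Limits: this remedy has little testing across species, so rely on your control. Repeats will remain incomplete. Deep or highly accurate long reads are better assembled directly.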